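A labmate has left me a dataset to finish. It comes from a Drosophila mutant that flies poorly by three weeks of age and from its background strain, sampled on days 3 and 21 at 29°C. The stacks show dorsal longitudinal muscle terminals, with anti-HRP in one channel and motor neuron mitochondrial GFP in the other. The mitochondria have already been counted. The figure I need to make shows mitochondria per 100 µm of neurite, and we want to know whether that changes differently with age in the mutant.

I need to trace the HRP-labeled neurites in exactly the volume where the mitochondria were counted. If the count and the length come from different stretches of nerve, the ratio means nothing.

Does it matter that these are aging poor fliers? It would if I were using length to judge their synapses. HRP stains membrane even after synapses deteriorate, so arbors can stay long or grow during decline, and I would then need the fraction of boutons retaining Synapsin and dPak. But this figure is about mitochondria per length of neurite. A branch belongs in the denominator whatever the state of its synapses, and HRP measures just that. Ordinary tracing is right, and I have the channels I need.

1. I will code the files to hide age and genotype, then check the voxel calibration.
2. I will confirm that the stacks cover the same fiber, region and depth, and load the boundaries used for counting.
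3. I will trace every neurite inside those boundaries in three dimensions with GFP switched off, so that branches without mitochondria are included.
4. I will overlay the counted mitochondria to confirm that they lie within the traced branches, and retrace a few stacks to check my consistency.
5. I will sum counts and lengths within each fly and calculate 100 × mitochondria / length in µm.
6. I will fit genotype, age and their interaction, treating each fly as one observation. The interaction tells me whether the mutant changes differently from its background.
7. I will plot raw counts and lengths beside the ratio, so readers can see which one moved.

The legend will describe the result as mitochondrial density along motor neurites and give the number of flies in each group.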